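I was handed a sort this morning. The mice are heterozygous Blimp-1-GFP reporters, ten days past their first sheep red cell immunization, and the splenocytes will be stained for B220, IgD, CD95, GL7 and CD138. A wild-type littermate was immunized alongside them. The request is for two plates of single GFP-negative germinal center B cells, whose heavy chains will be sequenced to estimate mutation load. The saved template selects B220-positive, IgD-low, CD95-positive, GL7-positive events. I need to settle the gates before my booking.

My first thought is whether the GL7 requirement will cost me anything. It does when the target is mutated cells that express Blimp-1, because germinal center cells appear to shed GL7 as they turn into plasma cells. For that job I would open up the GL7 gate, keep the GL7-low cells with bright GFP, and reject the GL7-negative dim ones as mostly germline.

These plates, though, are to hold GFP-negative cells. The population that the template misses is GFP-bright, so I would be excluding it anyway. Relaxing GL7 would only make me less certain that I had germinal center cells.

I will therefore use the template as saved. After gating live singlets, I will take B220-positive, IgD-low, CD95-positive, GL7-positive cells, set the GFP threshold on the littermate's germinal center cells, and sort below it. I will add a few follicular B cells to measure background error. For in-frame sequences without premature stops, mutation load will be 100 times the germline mismatches divided by the bases assessed, counting only bases with quality scores of at least 30.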